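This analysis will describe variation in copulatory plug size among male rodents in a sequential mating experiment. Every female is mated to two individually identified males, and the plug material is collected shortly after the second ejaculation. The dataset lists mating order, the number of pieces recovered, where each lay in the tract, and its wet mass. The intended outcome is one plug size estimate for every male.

Two-piece plugs form when deposited material breaks, sometimes away from the boundary between ejaculates. The cervical piece may therefore combine both males' material, and the rear piece may understate the second male's output. Evidence is limited to bank voles and supports no correction factor.

For suspected or confirmed mixtures, we will code both individual masses as missing and report the number excluded. Each male's plug size will come from a single mating following at least seven days' rest, or from seminal vesicle mass if it predicts single-male plug mass in our population.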